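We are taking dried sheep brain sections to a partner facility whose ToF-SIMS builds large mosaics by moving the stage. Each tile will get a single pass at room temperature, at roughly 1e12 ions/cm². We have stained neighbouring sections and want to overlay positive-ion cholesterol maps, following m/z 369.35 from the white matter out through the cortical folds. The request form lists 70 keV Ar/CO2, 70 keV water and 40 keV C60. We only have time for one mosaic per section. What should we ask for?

Most people would tick Ar/CO2 first, expecting a soft impact to preserve more cholesterol. For your mosaics it is likely to be the weakest option. A molecule has to be ejected and ionised before it can be counted, and Ar/CO2 brings little energy per unit mass and none of water's help with ionisation. Expect 40 keV C60 to give a stronger, sharper m/z 369 image than Ar/CO2 in spite of the extra fragmentation.

Ask for water clusters as your starting beam, because the cortical folds are grey matter. Name C60 as the alternative. It can be the brightest of the three, but in some laboratories it barely detects grey-matter cholesterol. Whether beam energy explains that disagreement is untested.

Have the operator set the size from n = beam energy / (target energy per mass × mean constituent mass). With 70,000 eV, 0.20 eV/u and 18 u, this comes to a little under 20,000 water molecules. If they want to include Ar/CO2, use 0.35 eV/u, but do not expect tuning to lift it past C60.

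Spend the first part of the visit on a spare section. Give each beam fresh tiles at the same dose, covering about five areas of cortex and five of corpus callosum. Work out counts / (dose × area) and average by region. The evidence for these rankings is narrow, so let those tiles settle the choice before you commit to a mosaic.

Accept a beam only if cholesterol is visible right through the cortex. If C60 leaves it dark, check it with water before concluding anything biological. If both work, I would still use water for comparing abundance, since it seems less affected by the tissue matrix. Check the white-to-grey ratio against an independent cholesterol assay.

Should you add negative-mode maps at m/z 385.35, request water at 0.35 eV/u. Depth profiling would need a separate beam comparison.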